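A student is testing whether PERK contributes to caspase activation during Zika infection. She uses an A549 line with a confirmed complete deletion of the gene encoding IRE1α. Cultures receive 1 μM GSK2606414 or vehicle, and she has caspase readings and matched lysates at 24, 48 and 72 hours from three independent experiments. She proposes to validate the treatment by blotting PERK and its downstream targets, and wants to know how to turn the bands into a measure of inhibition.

A difference between drug and vehicle contains the effects of every pathway that the drug alters. In ordinary Zika-infected A549 cells, GSK2606414 can partly lower IRE1α phosphorylation at 48 and 72 hours, which makes it necessary to follow both sensors. Her cells have no IRE1α. None of the difference can pass through that protein, so she needs no phospho-IRE1α time course or titration to separate the two sensors. Her proposed panel is appropriate.

The calculation follows from how the bands form.

1. Infection and drug can each alter signaling, so every time point needs mock and infected samples with and without drug. Thapsigargin, also with and without drug, shows what activation and blockade look like.

2. Phosphorylation slows PERK in the gel. Loss of the slower band, with PERK still present and the loading control even, therefore demonstrates inhibition.

3. Within the linear range, a phospho-eIF2α signal is proportional to the amount of eIF2α multiplied by the fraction phosphorylated. Dividing by total eIF2α gives R, which is proportional to that fraction. She should still inspect the totals for changes.

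4. On the same blot, the proportionality constant cancels between treatments. Percent inhibition is thus 100 × (1 − R with drug / R with vehicle). Variation between experiments tends to multiply signals, so she uses a paired test on log R at each time.

5. Other kinases also phosphorylate eIF2α. A partial decrease is therefore compatible with full PERK blockade, and the PERK band decides the matter.

6. A drug can only remove a signal that would otherwise be present. ATF4 and CHOP count only at times when infected vehicle cells express them.

She can then interpret each day's caspase result against that day's PERK blockade, checking ATF6 cleavage if she wishes to call that arm spared. A change supports a role for PERK in this line, with the usual limits of a single inhibitor, while no change leaves room for cooperation with ATF6.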